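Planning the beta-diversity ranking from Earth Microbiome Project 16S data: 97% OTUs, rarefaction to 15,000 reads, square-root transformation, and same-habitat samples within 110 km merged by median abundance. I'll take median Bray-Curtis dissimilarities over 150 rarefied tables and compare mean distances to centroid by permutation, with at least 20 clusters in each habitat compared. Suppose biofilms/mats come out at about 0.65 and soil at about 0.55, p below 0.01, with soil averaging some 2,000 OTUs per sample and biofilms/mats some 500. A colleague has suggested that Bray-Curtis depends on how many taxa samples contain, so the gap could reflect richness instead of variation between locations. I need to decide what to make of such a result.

Your colleague's mechanism exists, so it helps to follow a bacterium into the table and see which way it pushes. Once its sample is frozen or preserved, the cell largely stops changing, and after lysis its 16S genes compete for 15,000 places. A rare soil organism among thousands of others may be drawn at one location and missed at another, despite living at both. The square root gives that accident extra weight. A typical mat organism has fewer competitors and is more reliably counted. Sampling noise therefore tends to inflate dissimilarity more in soil, which works against your gap. Median merging trims sporadic detections, but is unlikely to reverse that.

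Richness can also act the other way. If both habitats drew randomly from equally large pools, communities of 500 would overlap less than communities of 2,000. But then a mat organism really would be present at one location and absent from the next. That is a possible explanation for the variation, and the communities would still differ as much as you measured.

The cell might also wait in a warm, wet tube before preservation, losing light or oxygen while its neighbours multiply. Uneven handling between studies could spread the mat samples out. However, your distances imply pairwise dissimilarities of roughly 0.9 against 0.8, so mats share only about half as much as soils do. Handling would need to replace much of the community at many locations to create that, which is unlikely with ordinary cold storage.

I would take the result as showing that biofilms/mats vary more in composition between the sampled locations than soil does, with undersampling probably narrowing the gap. Report the richness alongside it. You would need a richness-preserving null model only to make the further claim that turnover exceeds random assembly, or to argue for a particular ecological cause.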